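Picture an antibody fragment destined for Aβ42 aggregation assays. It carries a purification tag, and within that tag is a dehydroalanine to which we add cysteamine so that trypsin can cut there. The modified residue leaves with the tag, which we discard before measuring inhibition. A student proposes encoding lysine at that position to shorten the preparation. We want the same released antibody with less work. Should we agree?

Yes, and to see why, ask what the residue has to do. Swapping an adduct for lysine is risky when the adduct itself improves activity. At position 138 of DesAb-Aβ(3–9), for instance, cysteamine enhances inhibition of Aβ42 aggregation in vitro, and lysine can't stand in for it, even after the same chemical steps. There you hold on to the chemically made protein.

Now, where is our residue when the aggregation assay starts? It's in the waste, along with the tag. Its only purpose is to direct a cut, and cutting after lysine is what trypsin naturally does. The antibody released is the same molecule by either route. We have no activity gain to transfer, so an elaborate comparison of inhibition by the two versions would answer nothing useful.

Treat this as ordinary construct design. Put in the lysine codon, express the fusion, digest it, remove the tag and confirm the product's mass as you always would. Tell the student to order the primers.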